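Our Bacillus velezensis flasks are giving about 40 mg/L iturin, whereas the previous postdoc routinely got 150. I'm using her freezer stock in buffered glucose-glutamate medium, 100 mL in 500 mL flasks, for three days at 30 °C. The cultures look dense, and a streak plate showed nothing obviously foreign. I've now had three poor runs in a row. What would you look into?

My best bet is that your inoculum contains a growing share of poor producers. Bacillus readily throws variants that grow well but make little lipopeptide, especially after repeated subculture or handling of a stock, and they needn't look foreign. Streak her oldest untouched vial and look for smooth or flat colonies among the wrinkled ones. Test four to six colonies separately, covering each type, and freeze single-use aliquots of the best.

Before growing anything, though, check the measurement, since that takes only a day. Run one of her extracts if any survive, prepare a fresh standard, and confirm that you sum the same iturin peaks. Spike some broth to check recovery, and extract the cell pellet and foam ring with methanol. If you acid precipitate, go to pH 2, leave it overnight at 4 °C and extract the precipitate twice.

The next suspect is an unwritten difference in culture conditions. Compare her notebook with your shaker speed, baffles, closures, seed age, buffer and glutamate source. MES can suppress lipopeptide production in B. subtilis and might in your strain, so if you use it, compare it with 100 mM MOPS at the same starting pH. Remake the trace salts, autoclave the glucose separately and check that the complete medium starts near pH 7, particularly if glutamic acid has replaced the sodium salt. Iturin accumulates largely after growth slows, so dense cultures can still be unproductive or harvested too early.

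For the next run, compare your current inoculum with the single colonies in duplicate, using fresh medium and a starting OD of 0.05 to 0.1. Add a pair with your old medium and a pair at 50 mL to test aeration, then measure pH and iturin on days two to five. Differences between colonies implicate the stock, improvement across the fresh flasks implicates the medium, and a titre still climbing means you should harvest later.

If everything stays near 40 mg/L, get the strain from her or the original source, and confirm yours by gyrA or gyrB sequencing, because close relatives look alike on plates.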